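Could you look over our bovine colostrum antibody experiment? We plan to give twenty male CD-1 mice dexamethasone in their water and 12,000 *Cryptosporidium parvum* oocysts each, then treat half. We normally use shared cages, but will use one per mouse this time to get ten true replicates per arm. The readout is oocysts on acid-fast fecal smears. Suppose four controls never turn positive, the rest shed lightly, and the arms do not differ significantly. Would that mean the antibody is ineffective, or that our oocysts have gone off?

Counts like those arise when dexamethasone-treated mice are housed alone, even with good oocysts. Roughly a third or more show nothing on smears, and counts are several-fold to tens of times lower than in groups. This happens in both sexes and in outbred as well as inbred mice. Social stress or re-exposure among cagemates may contribute, but the cause is unknown.

Your supposed result would therefore establish neither a failed antibody nor a bad batch. The controls would have left too little to reduce. I would plan it this way.

1. House four mice per cage from arrival to the end. This is the change that matters most. With 16 mg/l dexamethasone 21-phosphate disodium in the water from arrival and your intended oocyst dose, nearly all should shed, though unevenly.

2. Recalculate the numbers from your grouped controls. Multiply the sample size for independent mice by 1 + (m − 1)ρ, with m mice per cage and within-cage correlation ρ. If ten independent mice would suffice and ρ were 0.2, you would need sixteen, or four cages, per arm.

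3. Randomly assign whole cages to antibody or control.

4. Collect from each mouse directly, or put it in a clean 1-L plastic beaker for about 10 minutes. Repeat through peak shedding and average its counts.

5. Compare cage means, or analyze mouse averages with a random cage effect. Counting cagemates as independent would overstate your precision.

6. If you want single cages later, add six to eight singly housed infected controls now, alongside at least three control cages. Randomize from one shipment, use one oocyst batch, and read slides blind. Ask whether the singles shed enough to reveal the reduction you care about. If that is doubtful, keep groups and check again.

Separate cages would be right if you needed to exclude mouse-to-mouse transmission, but your question does not require it. Order the extra mice and run the experiment in fours.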